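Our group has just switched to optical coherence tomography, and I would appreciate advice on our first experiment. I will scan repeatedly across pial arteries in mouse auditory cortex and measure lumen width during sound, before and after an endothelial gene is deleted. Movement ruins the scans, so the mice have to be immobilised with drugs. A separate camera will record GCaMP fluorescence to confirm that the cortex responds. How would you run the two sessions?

Run both on about 1% isoflurane after a quick induction, and give no chlorprothixene. It is a tempting way to keep mice still, but it can leave arteries almost unresponsive to sound while your camera shows nearly normal neuronal activity. The suppression is in the vessels, so changing instruments cannot avoid it. With little dilation before deletion, you would have no loss to detect afterwards.

Expect light isoflurane to give a slower response of undiminished or greater size. Avoid creeping above roughly 1.5% to control motion, since smaller responses are reported there.

Let lumen width level off, revisit the same segments, and play 2 seconds of 80 dB white noise. Choose scan duration and trial gaps from an anaesthetised pilot, because large pial arteries lag most. From the averaged trace, take 100 × (peak width − resting width) / resting width, and note resting width and timing at each visit.

This advice has a small evidence base, and experience varies by lab. Before deleting the gene, make sure sound trials separate clearly from silent ones.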